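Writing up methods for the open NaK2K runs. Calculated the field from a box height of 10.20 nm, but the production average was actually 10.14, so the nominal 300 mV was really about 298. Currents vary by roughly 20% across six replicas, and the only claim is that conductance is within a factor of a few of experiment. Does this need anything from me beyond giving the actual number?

No, giving the actual number is enough. The 0.6% difference is negligible beside your 20% replica spread and cannot affect your claim. You could write, "A constant field of 29.4 mV/nm was applied along the membrane normal, corresponding to 298 mV at the mean production box height of 10.14 nm." Use 298 mV for the conductance too, so the numbers agree.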